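A test that gives its maximum reading with only part of a system working cannot distinguish partial function from full function.

Consider screens for compounds that stop bacteria secreting proteins. A reporter gene dims when secretion is blocked, but the feedback responsible probably requires a severe block. Moderate inhibitors leave it bright and are discarded. Finding them means measuring the secreted protein itself. More generally, evidence that something gets through says little about how much.

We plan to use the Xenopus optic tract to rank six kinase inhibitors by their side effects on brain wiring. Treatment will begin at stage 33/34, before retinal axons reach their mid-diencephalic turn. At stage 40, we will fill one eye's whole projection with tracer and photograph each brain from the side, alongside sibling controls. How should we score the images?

Because each image pools many axons, any score that a few can satisfy risks concealing the failure of the others.

| Role | Secretion screen | Optic tract |
|---|---|---|
| Quantity of interest | Protein exported | Axons passing the turn |
| Easily satisfied score | Reporter brightness | Angle, length or arrival |
| Overlooked defect | Moderate inhibition | Partial stalling |

The match is one of logic, since the tract scores involve no feedback. Many axons can simply halt at the turn while the rest reach the target, so a damaging inhibitor could rank as harmless.

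Score stalling by the tract's thinning. Use pilot controls to fix the landmarks, edge rules and search limit. Working blind, measure W1, the perpendicular width at the turn, and W2, the greatest width beyond it. Compare W2/W1 with siblings, expecting controls near 1. Enter zero when axons reach the turn but none pass, and count tracts that never reach it separately.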